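Can running an experiment for longer make it show less? In yeast, tightly packaged DNA initially shuts out an enzyme sent to transcribe it. After generations of exposure the protection appears modest, possibly because the enzyme slips in whenever the packaging briefly loosens.

Isotope tracing can disappoint too. Non-dividing yeast fuelled only by labelled formate gain label in their metabolites, then lose some, probably by drawing on old carbon as they starve. Both effects are clearest well before the finish.

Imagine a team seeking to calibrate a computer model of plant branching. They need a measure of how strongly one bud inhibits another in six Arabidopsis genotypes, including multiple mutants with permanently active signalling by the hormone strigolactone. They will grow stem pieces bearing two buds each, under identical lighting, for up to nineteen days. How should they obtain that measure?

They too are after something that may be temporary, and later change can wipe out its traces. The inhibited bud resembles the protected DNA, quiet at first but able to escape. In some of these mutant types, the winning branch often stops and the loser catches up. Given only final lengths, the model would assign weak inhibition to strong competitors.

Two similar branches signify weak competition only if they grew at the same time. The yeast problems yield to an earlier harvest, but here the order of events is needed. The team should measure both buds daily and plot one length against the other. Joint growth draws a diagonal, dominance follows an axis, and taking turns draws an elbow. They should fit the model to the frequencies of those shapes, treating starting delay and maximum growth rate as separate quantities.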